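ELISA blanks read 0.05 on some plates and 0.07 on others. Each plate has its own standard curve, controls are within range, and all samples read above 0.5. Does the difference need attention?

No, blanks of 0.05 and 0.07 are both low, and a difference of 0.02 is ordinary variation from washing, development time and the plates themselves. Each plate's own standard curve accounts for its background, your controls confirm that the assay is working, and your samples are well clear of the blank.

Carry on reading each plate against its own curve, and if you subtract the blank, do so for standards and samples alike. I would only check the washing and substrate if the blanks began climbing steadily or exceeded your kit's limit, often around 0.1 to 0.2.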